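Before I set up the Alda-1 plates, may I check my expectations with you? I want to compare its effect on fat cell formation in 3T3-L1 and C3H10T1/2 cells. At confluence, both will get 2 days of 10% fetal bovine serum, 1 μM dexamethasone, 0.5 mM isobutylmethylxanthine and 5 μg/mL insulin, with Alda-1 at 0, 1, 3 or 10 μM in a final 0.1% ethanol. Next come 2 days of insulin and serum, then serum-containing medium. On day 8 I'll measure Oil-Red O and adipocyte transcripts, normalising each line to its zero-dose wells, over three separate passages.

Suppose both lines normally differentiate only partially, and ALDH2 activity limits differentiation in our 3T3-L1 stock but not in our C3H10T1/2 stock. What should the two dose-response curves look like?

Alda-1 activates ALDH2, so it should help where that enzyme's activity is holding differentiation back. Both lines differentiate only partially, which leaves room to see an increase. Your dosing covers just the first two days, but that is when the adipogenic programme is launched, so an effect then should carry through to day 8.

Could the ethanol distort things? At 0.1% it is roughly 17 mM, which might nudge the baseline, but every well gets the same amount, including zero dose, and each line is normalised to its own vehicle wells. It would have to nearly abolish or saturate differentiation to hide the response, and that is unlikely from two days at this concentration.

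So I'd expect the 3T3-L1 curve to rise from 1 with dose, for both Oil-Red O and transcripts such as Pparg, Fabp4 and Adipoq. The change may be slight at 1 μM and should be clearest at 10 μM, without necessarily reaching a plateau. The C3H10T1/2 curve should stay roughly flat at 1.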